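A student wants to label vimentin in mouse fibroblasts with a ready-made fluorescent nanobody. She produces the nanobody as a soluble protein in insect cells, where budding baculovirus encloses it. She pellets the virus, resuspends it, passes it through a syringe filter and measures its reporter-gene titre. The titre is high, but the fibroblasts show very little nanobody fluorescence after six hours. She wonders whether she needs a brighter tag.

**Which step should she suspect first?**

She should suspect filtering the concentrate, which can sharply reduce delivery of free protein, probably by damaging the envelope.

**Why is the high titre no reassurance?**

It measures gene delivery, which largely survives filtration even when protein delivery collapses.

**What should she change?**

She should filter only the dilute supernatant, then concentrate and aliquot aseptically, culturing a sample for contamination. To check the diagnosis, she can refilter one portion and compare cellular nanobody fluorescence against the untouched portion at equal, non-saturating transducing units per cell.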